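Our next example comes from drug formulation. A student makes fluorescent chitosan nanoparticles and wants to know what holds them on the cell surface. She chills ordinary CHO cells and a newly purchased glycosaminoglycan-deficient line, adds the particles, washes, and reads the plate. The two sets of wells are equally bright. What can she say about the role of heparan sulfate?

Such readings arise either when heparan sulfate is unnecessary or when both cultures make it. Even a new mutant stock may include producing cells, which can take over within weeks. How commonly is uncertain, so she must examine hers cell by cell. She should stain both lines with a heparan sulfate antibody at the passage assayed, then run flow cytometry, excluding dead cells and setting background with secondary antibody alone. A mixed mutant needs subcloning, followed by fresh particle measurements on a verified negative clone. Her plate alone cannot settle the question.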